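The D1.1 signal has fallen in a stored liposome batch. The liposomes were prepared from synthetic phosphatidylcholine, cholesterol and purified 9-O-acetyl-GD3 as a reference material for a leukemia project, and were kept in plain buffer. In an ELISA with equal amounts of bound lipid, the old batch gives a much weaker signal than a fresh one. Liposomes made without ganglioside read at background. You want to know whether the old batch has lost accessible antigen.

Read the weaker signal as a loss of accessible 9-O-acetyl-GD3. That reading becomes unsafe when the sample contains cellular protein. In pre-B leukemia lysates, D1.1 detects many protein bands, including one near 100 kDa attributed to sialylated nucleolin, so a change in cell staining need not mean a change in the lipid. Your liposomes were made from three defined lipids and contain no glycoprotein. The ganglioside-free control also shows that the other assay components contribute no appreciable signal. A Western blot or lectin enrichment would have nothing to find.

Continue with ordinary stability checks. Run a dilution series of both batches on one plate, and compare them within the linear range to estimate the loss. Check the pH of the storage buffer and the temperature log, because the O-acetyl ester hydrolyzes faster in alkaline or warm conditions. If you need the cause, run both batches on a thin-layer plate beside GD3 and 9-O-acetyl-GD3 standards and look for conversion to GD3. Replace the old batch before using it as a reference again.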